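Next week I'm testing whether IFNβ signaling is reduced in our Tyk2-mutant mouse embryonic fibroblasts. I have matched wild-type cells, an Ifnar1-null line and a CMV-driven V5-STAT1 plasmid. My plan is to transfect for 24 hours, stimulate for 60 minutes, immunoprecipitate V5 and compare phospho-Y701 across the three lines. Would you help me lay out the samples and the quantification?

I would leave the plasmid out of the main experiment. Abundant transfected STAT1 sometimes carries phospho-Y701 even in receptor-null cells, so all three lines could look competent. Isolating V5 would only enrich that signal.

Use six samples per replicate: the three untransfected lines, each given vehicle or IFNβ. Blot lysates for phosphorylated and total STAT1, take their ratio, and divide the IFNβ value by the vehicle value. Wild type should rise far above one, and the null line should not rise. Where vehicle signal is undetectable, compare the stimulated ratios directly. Then see where your mutant falls.

If you need V5 for later work, pilot several DNA doses in wild-type and null cells, again with both treatments, alongside empty vector. Examine the input lysates, scoring each STAT1 species on its own, and aim for roughly endogenous expression. Accept a dose only if wild type responds clearly and the null lanes show little signal.

Tagged STAT1 behaves well in some laboratories, and nobody knows why others see background. Reducing DNA is not a validated fix, so keep those controls in every run.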